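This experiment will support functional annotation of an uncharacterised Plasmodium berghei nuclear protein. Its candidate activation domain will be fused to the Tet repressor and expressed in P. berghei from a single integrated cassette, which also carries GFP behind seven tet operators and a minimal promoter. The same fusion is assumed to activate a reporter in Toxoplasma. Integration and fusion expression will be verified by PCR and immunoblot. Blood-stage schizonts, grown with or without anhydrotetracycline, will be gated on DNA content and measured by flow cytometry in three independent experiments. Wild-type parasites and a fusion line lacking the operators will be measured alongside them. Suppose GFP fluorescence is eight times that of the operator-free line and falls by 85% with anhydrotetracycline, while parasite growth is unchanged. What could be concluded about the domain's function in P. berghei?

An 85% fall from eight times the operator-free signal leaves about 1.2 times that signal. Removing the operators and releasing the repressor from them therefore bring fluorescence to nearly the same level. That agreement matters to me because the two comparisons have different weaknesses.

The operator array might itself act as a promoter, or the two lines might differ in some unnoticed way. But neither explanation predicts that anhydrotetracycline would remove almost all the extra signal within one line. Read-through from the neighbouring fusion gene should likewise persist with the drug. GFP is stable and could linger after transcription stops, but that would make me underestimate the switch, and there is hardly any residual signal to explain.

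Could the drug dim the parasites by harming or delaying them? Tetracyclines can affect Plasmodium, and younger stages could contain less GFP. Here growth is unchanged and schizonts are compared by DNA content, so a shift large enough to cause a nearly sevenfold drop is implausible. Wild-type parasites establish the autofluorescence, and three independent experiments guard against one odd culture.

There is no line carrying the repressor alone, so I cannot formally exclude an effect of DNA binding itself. That gap bears directly on the annotation, because my two comparisons share this weakness. Deleting the operators and adding the drug each take the whole fusion off the DNA. Their agreement shows that the bound protein matters, without telling me which part of it does the work. An inert domain on a mildly activating repressor would give the same numbers in every replicate.

A small amount of experimental evidence from P. berghei reporters makes this a live possibility, since the bare repressor can give repressible expression there, and domains that work in Toxoplasma can add nothing to it. Nobody knows why, and I cannot calculate how much of my eightfold signal it might explain.

I would therefore report repressible expression from the fusion and leave the domain's function undetermined. To decide it, I would add a matched, single-copy line expressing the repressor alone at a similar level, and measure its schizonts alongside the others with and without drug. After subtracting wild-type autofluorescence, the domain earns credit only for a reproducible excess over that line. If the two are comparable, the result is no detectable contribution.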